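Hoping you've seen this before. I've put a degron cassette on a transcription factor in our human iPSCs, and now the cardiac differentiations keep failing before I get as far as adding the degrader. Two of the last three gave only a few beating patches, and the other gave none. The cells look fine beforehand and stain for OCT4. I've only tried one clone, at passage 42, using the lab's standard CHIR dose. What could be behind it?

My first bet is that this clone needs a different CHIR dose, since the optimum often shifts after cloning. Run it beside the parent at your usual dose and 1 and 2 µM either side, at two seeding densities. If both lines fail throughout, replace the CHIR and B27.

Next, the tag may impair the factor or cause degradation without drug. Blot both lines when it's normally expressed. Normal day 2 Brachyury followed by failure fits this for a cardiac factor. Remove any selection marker, switch termini, or use AID2 if you have leaky classic AID.

The clone could also have acquired an abnormality that OCT4 won't reveal, so check copy number, including 20q11.21, and mycoplasma. Thaw an earlier vial and two more clones now. If independent clones also fail while the parent beats, redesign the tag. If it includes a fluorescent protein, try just a minimal degron and HA, since the extra bulk may hinder the factor.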